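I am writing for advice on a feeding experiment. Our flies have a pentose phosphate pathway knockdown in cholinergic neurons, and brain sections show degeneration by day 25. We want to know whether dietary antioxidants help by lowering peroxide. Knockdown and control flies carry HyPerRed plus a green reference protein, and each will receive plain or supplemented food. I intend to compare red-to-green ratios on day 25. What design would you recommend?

Make the comparison conditional on HyPerRed working in all four groups. Chronically disturbed redox metabolism can extinguish a sensor beyond normal age-related fading. Your untreated knockdown could then appear to have the least peroxide, and dividing by green cannot repair a red signal that has reached background.

Supplement the food with 0.36 mM ascorbate and 0.46 mM α-tocopherol. Examine each genotype on each diet at roughly days 5, 15 and 25, alongside tissue lacking the sensor. In permeabilized brains, look for a rise with 600 µM peroxide and a fall with subsequent 10 mM pyruvate. These are larval starting doses, so tune them for adults. Use ratios only from ages when all four groups are visible and respond, and record how many brains in each were too dark to measure.

Judge the day 25 rescue by histology and by 4-hydroxynonenal staining divided by N-cadherin in a consistent region. That stain reveals lipid oxidation independently of HyPerRed, although it gives no peroxide concentration.

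Sensor loss rests on sparse observations, so your flies may well pass. If they do, keep the late ratios too.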